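Dear colleague,

A spore biologist naturally assumes that ultraviolet absorbance in a boiled extract means dipicolinic acid. But mutants almost devoid of it can contain something else, still unidentified, that absorbs there, and so they pass as normal.

Chemists tracking S-nitrosoglutathione meet similar trouble. Thiol and ample selenite destroy it quickly, but later products absorb where it did, making breakdown seem incomplete. Both are reading two substances as one. Keep them in mind as we turn to your plan.

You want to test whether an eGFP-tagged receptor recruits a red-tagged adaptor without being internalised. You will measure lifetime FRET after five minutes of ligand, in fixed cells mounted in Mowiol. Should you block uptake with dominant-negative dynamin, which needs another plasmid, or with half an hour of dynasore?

The second route adds a chemical to a sample judged by its light, and detectors cannot tell who supplied a photon. Your counterpart to those absorbers is dynasore, which could suggest recruitment where there is none.

I would use the plasmid. Dynasore fluoresces broadly and can withstand fixation, permeabilisation, borohydride and rinsing, ending up throughout the mountant. Apparent eGFP lifetime can sink from about 2.0 to 0.7 ns, resembling strong FRET. A drug-treated donor reference won't reliably cancel this, because cells differ in brightness.

Should you need the drug, first compare treated and vehicle samples of cell-free wells, untransfected cells and donor-only cells, all fully mounted. Either way, measure acceptor anisotropy, and distrust any shortened lifetime that comes with a rise.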